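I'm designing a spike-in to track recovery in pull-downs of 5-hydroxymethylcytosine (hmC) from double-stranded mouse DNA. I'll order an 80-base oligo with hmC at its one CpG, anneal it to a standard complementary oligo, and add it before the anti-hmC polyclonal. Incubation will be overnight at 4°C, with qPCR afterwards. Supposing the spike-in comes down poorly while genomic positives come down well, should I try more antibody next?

First ask whether your standard presents the target in the same way as your samples. Recognition can hinge on a neighbouring feature, and versions lacking it register as absent. In one cattle bacterium, for instance, primers amplify the familiar copy of a gene perfectly while missing its divergent relative.

Your spike-in has hmC opposite plain C, whereas genomic hmC can also face methylcytosine (mC) or hmC. You could end up blaming the whole pull-down, and inflating every recovery correction, because one pairing is missed.

More antibody probably won't help. A polyclonal can bind hmC/mC and hmC/hmC yet barely bind hmC/C even at high concentration, although it hardly binds mC/mC either. That rests on one reagent, with no known mechanism, so test yours. Anneal your labelled hmC strand to an excess of each of three complements, carrying C, mC or hmC, and compare gel shifts, including mC/mC and single-stranded hmC controls. If hmC/C lags, simply swapping spike-ins would hide the bias. To recover hmC whatever its partner, denature sample and spike-in before precipitation, and run IgG alongside.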